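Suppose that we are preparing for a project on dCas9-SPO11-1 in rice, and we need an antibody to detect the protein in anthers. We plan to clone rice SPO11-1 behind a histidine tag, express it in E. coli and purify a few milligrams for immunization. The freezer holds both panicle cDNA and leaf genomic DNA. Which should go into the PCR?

You may remember that the template matters when the fusion must work in a plant. In Kitaake rice, with the maize ubiquitin promoter, genomic dCas9-SPO11-1 rescues the sterile mutant and the cDNA version does not. Labs differ in their results, so anyone making such plants should confirm rescue.

But look at our host. E. coli cannot splice plant introns, so the genomic gene would give us the wrong product. Whatever goes wrong in rice, a bacterium needs an uninterrupted reading frame. We amplify from the cDNA, sequence the clone and express it as usual.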